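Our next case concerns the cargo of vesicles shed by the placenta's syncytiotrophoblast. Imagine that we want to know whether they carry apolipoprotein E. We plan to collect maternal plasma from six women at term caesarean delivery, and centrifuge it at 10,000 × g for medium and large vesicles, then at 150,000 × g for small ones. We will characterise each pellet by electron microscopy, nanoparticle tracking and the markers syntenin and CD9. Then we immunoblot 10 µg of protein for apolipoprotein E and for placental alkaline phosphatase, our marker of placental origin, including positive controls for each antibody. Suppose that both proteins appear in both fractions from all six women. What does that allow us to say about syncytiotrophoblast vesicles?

I first ask what differential centrifugation takes for granted. It was largely worked out on conditioned culture medium, where one cell type supplies the vesicles and few other particles compete. There it is reasonable to attribute a pellet's proteins to that cell's vesicles. Maternal plasma has neither property.

My first concern is lipoproteins, which outnumber vesicles by orders of magnitude and are raised further in late pregnancy. Apolipoprotein E is a normal component of VLDL, remnants and some HDL. HDL is dense enough to sediment at 150,000 × g, and although the lighter particles mostly float, some are carried into both pellets in aggregates, trapped fluid or on vesicle surfaces. With apolipoprotein E at roughly tens of micrograms per millilitre of plasma, slight carryover would give a band. I would expect one even from a non-pregnant woman.

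My second concern is that most plasma vesicles come from maternal platelets, red cells and other tissues, with the placenta supplying a minority. Placental alkaline phosphatase indicates that some placental material is present, but a blot pools everything in the pellet and cannot put two proteins on the same particle. Syntenin, CD9 and microscopy confirm that vesicles are present, particle tracking counts lipoproteins too, and the positive controls show only that the antibodies work. The same carryover would recur in all six women.

So I can say that both fractions contain apolipoprotein E and placental material, but not that syncytiotrophoblast vesicles carry it. Maternal lipoproteins are the likeliest source of much of the signal. To test the claim, I would combine size-exclusion and density separation, immunocapture vesicles with an antibody to placental alkaline phosphatase, and probe for apolipoproteins E, B and A-I, with isotype and non-pregnant plasma controls. Protease treatment with and without detergent would distinguish enclosed cargo from a surface coating, and vesicles from plasma-free placental perfusion would help establish its origin.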